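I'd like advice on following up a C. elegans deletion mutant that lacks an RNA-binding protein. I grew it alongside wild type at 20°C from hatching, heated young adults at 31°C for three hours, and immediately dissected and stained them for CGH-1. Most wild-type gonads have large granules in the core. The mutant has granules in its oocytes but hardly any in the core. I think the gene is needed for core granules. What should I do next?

Both strains grew up at 20°C, and that matters for this pattern. Empty cores beside responsive oocytes also occur in normal worms raised at 24°C, as germline reporter strains often are. Your animals had no such history, and the wild type responded beside them, so your genetic reading is the sensible one. Loss of tiar-1 produces the same staining pattern.

Go ahead with the standard follow-up.

1. Repeat on separate days under your present conditions, including unheated plates of both genotypes.
2. Code the slides and classify cores as having large, small or no granules, using fixed size cutoffs. Leave out perinuclear P granules and record oocytes separately.
3. Confirm the deletion by PCR and outcross the strain.
4. Test an independent allele or restore the gene to see whether core granules return.

If the defect follows the gene, report that it is required for large CGH-1 core granules under this heat treatment. Any claim about protecting embryos needs its own viability measurement, since missing granules do not establish lost protection.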